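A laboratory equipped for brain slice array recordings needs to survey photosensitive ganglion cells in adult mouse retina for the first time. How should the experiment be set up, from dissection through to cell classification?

Your slice rig will do, with a light-tight enclosure and several LEDs, including 480 nm, calibrated at the array.

1. Dark-adapt mice overnight and dissect under infrared or dim red light in carbogenated Ames' medium. Remove all vitreous, the usual cause of poor signals.
2. Mount half a retina ganglion cells down under a dialysis membrane and weight. Keep spare pieces oxygenated in darkness.
3. Perfuse at 4 to 6 mL/min and 32 to 34 °C, allow 45 minutes to settle, and sample at 20 kHz, recording stimulus triggers.
4. Record responses to dim flashes. Then interleave 10 s melanopsin-high and melanopsin-low steps, 80 s apart, both saturating rods and matched for cones (easiest in red-cone knock-in mice).
5. Apply 100 µM L-AP4, 40 µM DNQX and 50 µM D-AP5 for 20 minutes in darkness, gassing this reservoir too. Fast responses should vanish.
6. Give ascending 30 to 60 s steps of 480 nm light from 11 to 15 log photons/cm²/s, five minutes apart.
7. Sort all epochs together. Accept units with either repeatable, slow firing that outlasts the light in blockers, or extra late firing to the melanopsin-high step without a matching onset difference. Group them by threshold, latency, persistence and pre-drug response.

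Expect a handful to a dozen cells per piece on 60 electrodes. Blockade favors sensitive M1-like cells, while step 4 can add weaker types. That comparison is indirect and may not work everywhere, so check for false positives in a melanopsin knockout. Treat subtype labels as provisional, and use patching with dye fills if you need firm identities. If you find no cells, check contact and stray light first.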